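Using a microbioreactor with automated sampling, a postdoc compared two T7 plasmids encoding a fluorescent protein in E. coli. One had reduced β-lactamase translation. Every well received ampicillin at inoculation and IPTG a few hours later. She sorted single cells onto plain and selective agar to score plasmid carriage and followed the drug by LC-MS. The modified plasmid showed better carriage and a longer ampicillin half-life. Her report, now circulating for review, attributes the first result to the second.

The ampicillin was added only once, hours before induction. Even a weakened marker can clear such a dose within a few hours, so much of the production period may have been unselected in every well. Meanwhile, the modified cells were making less β-lactamase throughout. Precise sorting and drug measurements cannot separate those effects when all wells start with antibiotic. She should proceed as follows.

1. Assign both plasmids to replicate wells with and without ampicillin, each with and without IPTG. Wash the inocula to limit carryover. The induced, drug-free wells matter most, while uninduced wells show whether production drives the loss.

2. Draw samples at induction, every few hours afterward, and overnight. An endpoint alone can miss an advantage once plasmid-free cells dominate both populations.

3. Sort equal numbers of cells onto each agar and divide selective colonies by plain colonies. Confirm that the selective agar kills the host and fully recovers carriers. The weakened marker may need 20 µg/mL, because 100 µg/mL can kill cells that have it.

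4. Subtract original retention from modified retention at each time, separately for wells with and without ampicillin. Similar gains show that longer selection does not explain the improvement. A gain that diminishes or disappears without drug supports a contribution from selection.

5. Read from the LC-MS time course when ampicillin actually falls below the host's minimum inhibitory concentration, and compare that time with induction. A fitted half-life is unreliable for this because the amount of enzyme changes as cells grow.

Should the gain persist, her report can call it independent of selection and probably due to reduced marker burden. That cause would remain an inference, and growth curves may show no measurable difference. Until the new run is complete, she should present burden as the leading hypothesis and slower degradation as a separate observation.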